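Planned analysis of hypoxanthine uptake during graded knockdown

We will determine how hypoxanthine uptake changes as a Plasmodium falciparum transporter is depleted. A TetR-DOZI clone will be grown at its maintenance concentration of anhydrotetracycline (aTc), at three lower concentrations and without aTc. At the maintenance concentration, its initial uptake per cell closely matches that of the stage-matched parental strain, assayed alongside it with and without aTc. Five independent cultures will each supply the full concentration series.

The maintenance culture will serve as the reference. Such a reference is unsuitable when tagging, selection or incomplete restoration of translation has already lowered transport, since ratios within the line then cancel the existing defect. Here, absolute uptake on aTc matches the parent's, so the standard within-line analysis applies.

For each condition, we will fit the linear portion of the uptake time course in stage-matched cells and divide the slope by the cell count. Relative activity will equal this rate divided by the maintenance rate from the same biological replicate. We will average the log ratios across the five replicates and convert back to obtain a geometric mean and 95% confidence interval at each concentration. Complete withdrawal will be the primary contrast. Absolute rates, including the existing parental values, will accompany the ratios, and immunoblots will confirm depletion.

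A fall in relative activity will be read directly as a loss of normal uptake. If uptake stays level, the remaining protein may be sufficient, or the transporter may be redundant or uninvolved, and a knockout will be the next experiment.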